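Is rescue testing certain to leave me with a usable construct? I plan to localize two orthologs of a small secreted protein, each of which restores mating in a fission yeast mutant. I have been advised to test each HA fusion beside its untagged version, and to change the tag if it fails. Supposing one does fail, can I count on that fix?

No. The test detects failure, and changing the tag is only the first repair to try. The reason for testing follows from what produces each reading.

A band requires that tagged protein accumulates. An image requires that it reaches a location. Neither requires activity, so an inactive fusion can appear in the native compartment.

Restored mating does require activity, but only from the construct in that strain. It says nothing certain about the other construct, since identical tags can spare one ortholog and inactivate another. That is known for one secreted fungal pair, so allow for complete failure in yours.

Each fusion therefore needs a comparison in which only the tag changes. Match signal peptide, regulatory sequences and host, and score about three independent lines against the untagged complement, empty-vector mutant and wild type.

Failure can reflect quantity or activity, so compare supernatant levels next. Address expression for a scarce fusion, and try another tag or position for an abundant one.

Test both HA fusions now, and image whichever rescues beside an untagged control, checking its compartment against native protein on fractionation blots.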